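Dear colleague,

Would you expect a runny solution to polymerise better than one coaxed into gelling? Certain peptides form fibres that light can link together, and removing their charge to force assembly can hinder the linking. The reaction probably needs a packing that tighter assembly doesn't supply.

Or consider environmental bacteria tested for mutation under ultraviolet light. A customary heavy dose can reveal almost nothing where a small one reveals plenty, probably because mutants must survive to be counted. Both procedures do best short of full force, and repeating the forceful version only repeats the loss. That brings me to your timetable.

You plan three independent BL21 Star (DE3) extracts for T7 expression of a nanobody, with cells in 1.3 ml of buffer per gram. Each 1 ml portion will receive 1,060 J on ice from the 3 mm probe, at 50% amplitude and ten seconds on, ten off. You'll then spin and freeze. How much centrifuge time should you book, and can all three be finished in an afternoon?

Your sonication is the heavy dose in this story. The optimum for that probe and suspension is about 540 J/ml, and you are close to double. Your three extracts could agree beautifully while all underperforming, so settle this before booking.

Unlike the bacteria killed by the lamp, your lost activity is partly recoverable. The habit of skipping run-off, the warm incubation after clarification, holds for BL21 Star at optimal energy. After over-sonication, run-off helps even T7 expression, although its mechanism is untested.

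I would drop to 540 J/ml, add DTT to 3 mM, and book one ten-minute spin at 12,000 × g and 4°C before freezing. That usually gives the best extract. If you keep 1,060 J/ml, book two such spins, with an hour at 37°C between them. Either fits an afternoon if you process the three together, but the higher energy needs about ninety minutes more.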